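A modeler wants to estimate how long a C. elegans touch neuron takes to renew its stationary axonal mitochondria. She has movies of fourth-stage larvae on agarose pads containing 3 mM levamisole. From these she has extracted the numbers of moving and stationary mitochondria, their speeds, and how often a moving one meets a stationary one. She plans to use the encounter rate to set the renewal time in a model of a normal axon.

Suppose an axon holds n mitochondria per micrometer, of which a fraction f move at mean speed v. A stationary mitochondrion then meets travelers at a rate of roughly E = nfv. If each encounter replaces a small share q of its contents, the renewal time is about T = 1/(qE).

Any bias in f or v therefore passes into T. Her levamisole dose can roughly double f while reducing anterograde speed by about a quarter. These shifts need not cancel, and encounters tend to become more frequent, so her movies may make renewal look too fast. Simply halving E is unsafe because the inputs shift differently and the drug's effect on q is unknown.

She should instead count encounters per stationary mitochondrion per hour in larvae held under a drug-free microfluidic membrane, and use only those recordings for E.

The evidence on turnover is thin. To check the bias, she can add drug-only and drug-plus-membrane groups, matching stage, region, duration, threshold, and device pressure. If both treated groups shift alike, the drug is responsible. Even her drug-free estimate will describe restrained worms.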